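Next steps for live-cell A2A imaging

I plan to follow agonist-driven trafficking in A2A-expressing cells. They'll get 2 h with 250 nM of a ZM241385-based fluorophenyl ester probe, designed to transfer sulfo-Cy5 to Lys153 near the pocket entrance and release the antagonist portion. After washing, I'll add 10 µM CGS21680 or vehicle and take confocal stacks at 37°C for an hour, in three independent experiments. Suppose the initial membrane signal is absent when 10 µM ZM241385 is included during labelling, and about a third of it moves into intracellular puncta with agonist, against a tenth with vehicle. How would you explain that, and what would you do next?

Let's start with what we're following. Excess ZM241385 prevents labelling, so the membrane signal depends on the antagonist binding site. Sulfo-Cy5 is covalently attached and crosses membranes poorly, so it should travel with receptors that began at the surface. Both arms share the labelling, washing and hour at 37°C, which makes the vehicle's tenth a reasonable measure of constitutive uptake and background.

Now, could the label spoil the receptor? Dye near the entrance, or antagonist left in the pocket, might obstruct CGS21680. That error wouldn't cancel between arms, because only one arm needs agonist to bind. But it would shrink the response, and we see about three times as much signal in puncta with agonist. The released antagonist binds reversibly, we wash it away, and 10 µM agonist should compete well with traces. Severe blockade therefore doesn't fit, although a modest change in potency or rate remains possible.

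We should also ask whether the arms differ optically. Receptors gathered into puncta are easier to detect than diffuse ones, and they enter acidic compartments. Cy5 is largely insensitive to pH over that range, however, and whole-cell stacks help us distinguish internal vesicles from surface clusters. These effects might shift the exact fraction, but are unlikely to create this difference.

So we explain the result as agonist-driven internalisation of labelled A2A receptors that remain responsive, roughly 23 percentage points above baseline in an hour. Next, we add ZM241385 with the agonist after labelling, expecting uptake to fall towards vehicle levels, and check the puncta against an early endosome marker such as Rab5. Then we can run a concentration series and an agonist washout, using Rab11 and LAMP1 to see whether the receptors recycle or head to lysosomes.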